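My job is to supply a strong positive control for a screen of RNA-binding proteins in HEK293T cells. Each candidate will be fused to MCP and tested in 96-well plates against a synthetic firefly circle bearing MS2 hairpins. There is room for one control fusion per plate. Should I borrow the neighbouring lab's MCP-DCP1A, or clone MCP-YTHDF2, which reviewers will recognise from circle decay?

I notice that I'm ranking these by the pathways they belong to. Pathway membership describes a protein in its natural setting. Fastened to an RNA, it may act even where that pathway's substrate is missing, probably by gathering other repressors.

So rejecting DCP1A because my circle has no cap would be a mistake. I could end up with a feeble control, a narrow assay window, and sound plates that seem to have failed.

What counts is performance when tethered. DCP1A, like CNOT7, can take away over nine tenths of a synthetic circle's protein output. YTHDF2 takes away about four tenths, though that figure is for circles expressed from plasmids. Nor can I substitute DCP2 as the decapping enzyme proper, because it doesn't repress in plasmid assays.

I'll borrow DCP1A and deliver it as capped, tailed mRNA. One pilot plate will get effector, firefly circle and hairpin-free Renilla circle at 6:1:1, with 100 ng in all per well. I'll adopt it if the 48-hour ratio is about a tenth of Flag-MCP's and raw Renilla holds steady.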